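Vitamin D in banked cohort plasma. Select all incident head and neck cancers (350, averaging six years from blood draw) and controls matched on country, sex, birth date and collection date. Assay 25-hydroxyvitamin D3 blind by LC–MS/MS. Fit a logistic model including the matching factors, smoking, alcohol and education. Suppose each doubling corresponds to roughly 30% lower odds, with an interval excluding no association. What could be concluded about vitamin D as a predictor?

The first consideration is whether an assay developed largely on fresh serum transfers to old plasma. It relies on an intact analyte, consistent extraction and manageable ion suppression. Protein-bound 25-hydroxyvitamin D3 is very stable when frozen, and the usual isotope-labelled internal standard corrects for recovery and matrix effects. A liquid anticoagulant could dilute the samples, but a common proportional dilution leaves an odds ratio per doubling unchanged. Matching on country and collection date also balances storage time and season, so the material is suitable.

Undiagnosed tumours could lower vitamin D through poor eating or less time outdoors. However, head and neck cancers generally come to attention within months to a year or two of causing such symptoms. With an average interval of six years, probably only a minority of cases were affected at sampling, and their levels would have to be drastically reduced to generate the whole association. Some inflation is possible, and omitting the first two years of diagnoses would gauge it, but disappearance is unlikely.

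Residual confounding deserves more weight. Smoking and heavy drinking are strong causes of these cancers, are imperfectly reported and can accompany low vitamin D. They could explain an appreciable part of the adjusted association. That limits a causal interpretation, but a marker can still predict disease by carrying information that questionnaires miss.

The supported conclusion is that higher prediagnostic 25-hydroxyvitamin D3 predicts lower head and neck cancer risk in this population, beyond the recorded covariates. The odds ratio is about 0.70 per doubling, so a person at 50 nmol/L has roughly 30% lower odds than an otherwise comparable person at 25 nmol/L. This does not establish that supplements would prevent cancer, or that the measurement would improve individual risk prediction enough to be clinically useful.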